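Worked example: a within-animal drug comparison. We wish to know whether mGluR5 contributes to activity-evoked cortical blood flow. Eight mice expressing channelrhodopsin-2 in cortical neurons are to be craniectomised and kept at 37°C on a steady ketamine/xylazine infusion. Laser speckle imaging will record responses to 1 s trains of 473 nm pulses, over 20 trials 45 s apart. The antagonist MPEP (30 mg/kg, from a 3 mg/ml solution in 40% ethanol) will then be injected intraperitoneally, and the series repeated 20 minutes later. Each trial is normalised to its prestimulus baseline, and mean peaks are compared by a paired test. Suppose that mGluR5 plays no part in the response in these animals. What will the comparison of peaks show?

The paired comparison measures the effect of everything injected, so we should ask whether the vehicle could matter. A small saline injection would do little, but this vehicle is 40% ethanol. Giving 30 mg/kg from 3 mg/ml requires 10 ml/kg, which contains 4 ml/kg of ethanol, or roughly 3.2 g/kg.

That dose heavily sedates a mouse on its own, and blood levels will be near their peak during the second series. Added to ketamine/xylazine, it will depress cortical excitability and can lower blood pressure, slow breathing and alter vascular tone. Normalising each trial corrects for the baseline level, but cannot restore a weakened neuronal or vascular response. Pairing does not help, because only the second series follows ethanol. We need a largely aqueous formulation of MPEP hydrochloride and a separate group given matched vehicle on the same schedule.

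As designed, the peaks will most likely be smaller after injection, by an uncertain amount, falsely suggesting a role for mGluR5.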